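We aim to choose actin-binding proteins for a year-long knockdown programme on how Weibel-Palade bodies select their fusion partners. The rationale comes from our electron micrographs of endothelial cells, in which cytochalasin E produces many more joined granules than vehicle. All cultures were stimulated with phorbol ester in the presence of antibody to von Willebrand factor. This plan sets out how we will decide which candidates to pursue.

Ranking candidates now could commit a year to a role actin does not have. Cytochalasin alone prolongs granule opening without increasing cumulative fusion. The large rise comes when antibody also traps the cargo, probably stalling clathrin-mediated retrieval.

We will first repeat drug and vehicle with and without antibody during stimulation, immunogold-label after fixation without permeabilising, and score the fraction of fused granules touching another. Selection will proceed only if the drug's effect survives without antibody. Otherwise, we will study cargo release and retrieval. Any knockdowns will be assayed in antibody-free medium.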